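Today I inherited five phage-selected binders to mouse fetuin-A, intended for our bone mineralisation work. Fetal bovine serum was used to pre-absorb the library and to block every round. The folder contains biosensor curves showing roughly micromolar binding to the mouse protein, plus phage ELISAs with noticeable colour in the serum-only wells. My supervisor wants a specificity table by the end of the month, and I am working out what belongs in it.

Ordinarily I would test albumin and trust pre-absorption to cover the rest of the serum, but that could pass a clone that binds bovine fetuin-A as tightly as the mouse protein. Fetal serum is rich in that homologue, and depletion can leave its binders behind. I have little evidence on how often this happens, but the coloured serum-only wells give me reason to look.

Purified bovine fetuin-A therefore goes first, and I will check the serum's other proteins for relatives by fold and sequence. I will titrate both fetuins in twofold steps from about 0.08 to 10 µM, going lower if they saturate. Albumin needs only the top concentration, and the unselected scaffold gets the same panel.

My table will give Kd(bovine)/Kd(mouse) per clone, from one orientation and fitting model, with out-of-range Kd values marked approximate. A ratio near one means no discrimination. Bovine fetuin binding with clean controls suggests a shared epitope, whereas albumin binding suggests stickiness. If nothing discriminates, I will propose changing blocker, counter-selecting with bovine fetuin-A and remeasuring.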